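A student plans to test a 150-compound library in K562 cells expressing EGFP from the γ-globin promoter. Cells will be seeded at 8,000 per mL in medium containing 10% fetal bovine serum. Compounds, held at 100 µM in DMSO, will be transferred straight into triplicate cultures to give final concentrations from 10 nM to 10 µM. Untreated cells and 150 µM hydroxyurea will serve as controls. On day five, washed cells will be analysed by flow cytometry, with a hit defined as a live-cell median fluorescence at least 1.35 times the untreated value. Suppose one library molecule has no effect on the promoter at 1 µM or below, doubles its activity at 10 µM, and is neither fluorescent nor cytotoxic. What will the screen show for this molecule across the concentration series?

The stock concentration determines how much solvent the cells receive. Reaching 10 µM directly from a 100 µM stock is a tenfold dilution, so those cultures contain 10% DMSO. The 1 µM wells contain 1%, the 100 nM wells 0.1% and the 10 nM wells 0.01%.

K562 cells tolerate 0.1% DMSO well. At 1%, five days of exposure may slow growth and shift globin expression somewhat, which untreated controls cannot distinguish from a compound effect. At 10%, the cells stop growing and nearly all die, however harmless the molecule itself is. Its only active concentration therefore coincides with a lethal dose of solvent. Detecting it would require a stronger stock, such as 10 mM, with DMSO held at 0.1% in all wells, including a vehicle control.

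As planned, the screen will show ratios near 1.0 at 10 and 100 nM, baseline or a solvent-driven shift at 1 µM, and too few live cells for a meaningful reading at 10 µM. The true doubling will be missed, and the molecule will appear toxic at the top dose, along with the rest of the library.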